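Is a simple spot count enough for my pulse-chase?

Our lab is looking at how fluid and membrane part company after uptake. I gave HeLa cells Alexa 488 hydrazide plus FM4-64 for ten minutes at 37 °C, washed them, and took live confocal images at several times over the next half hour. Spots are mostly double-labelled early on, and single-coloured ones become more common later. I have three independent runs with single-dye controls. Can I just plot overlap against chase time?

Best answer: Patterns like this arise because a new vesicle captures both a patch of membrane and a drop of medium, which can later go different ways. Narrow recycling tubules remove much membrane and little volume, while most fluid continues towards late endosomes and lysosomes.

Single colours can also appear without any sorting if the dyes reach the cell surface at different times. That is a concern in intact plant and algal cells, whose walls may hold back one tracer, and it is handled by loading both on ice before warming. You are using HeLa cells, which have no wall. Their membranes meet both dyes practically together, so your warm pulse is suitable.

Go ahead with the plot. In every cell, count the Alexa-positive spots and calculate the fraction that also show FM4-64. Average within each run at each time, and show the variation between runs. As usual, check bleed-through, bleaching, channel alignment and whether dim spots remain detectable. If those checks pass, declining overlap is reasonable evidence that the markers separate after entry.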